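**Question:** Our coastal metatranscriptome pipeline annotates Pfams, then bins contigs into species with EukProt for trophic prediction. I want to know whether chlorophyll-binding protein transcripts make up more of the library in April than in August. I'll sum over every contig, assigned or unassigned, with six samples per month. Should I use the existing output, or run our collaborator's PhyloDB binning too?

**Best answer:** Use the existing output. Relying on a single analytical choice can certainly hide uncertainty: the neural network layer that best matches a brain region can replicate across listeners, yet change with the comparison metric.

Likewise, a binning database can reverse a species' trophic call, probably by changing which transcripts enter its profile. Your bins may well be affected. But that can only reach a result that depends on bin membership. You annotate before binning and count every contig, so relabelling them leaves the total exactly the same.

Sum transcripts per million for that Pfam in each sample, and compare the six April totals with the six August totals.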